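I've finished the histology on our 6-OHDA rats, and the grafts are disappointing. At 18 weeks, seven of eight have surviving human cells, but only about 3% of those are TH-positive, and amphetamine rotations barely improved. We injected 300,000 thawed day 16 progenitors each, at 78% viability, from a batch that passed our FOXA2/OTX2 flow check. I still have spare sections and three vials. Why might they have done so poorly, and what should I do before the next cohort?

Most likely the batch was patterned too rostrally. FOXA2/OTX2 also passes diencephalic progenitors, which survive grafting but yield few dopamine neurons. Selective loss after thawing comes second, and immaturity is less likely by 18 weeks.

Thaw one vial for EN1/LMX1A staining and qPCR for EN1, SPRY1, BARHL1 and PITX2, ideally beside a successful batch, and measure recovery at 24 hours. Co-stain sections for human nuclei with EN1, BARHL1 and PITX2.

Low EN1 with abundant BARHL1/PITX2 means making a new batch, retitrating CHIR and adding 100 ng/mL FGF8b on days 9 to 16. If Hedgehog stimulation stopped after about a week, also test purmorphamine through day 16, which can raise the EN1-positive fraction, though any graft benefit is unproven. If identity is right but recovery poor, add ROCK inhibitor and shorten time on ice, or graft fresh cells.

Add EN1 to your release criteria and pilot a few rats first, aiming for at least 500 to 1,000 TH neurons per graft.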